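A protein chemist who recovers little ACE2 from insect cells naturally assumes that little was made. In fact this enzyme is secreted normally, but loses its purification tag during days in culture, probably by trimming itself. The column then fails to catch it.

An anatomist seeing few neurons in thawed human brain might blame weak staining. Yet unfixed tissue digests itself during a warm soak in metal salts, probably before they penetrate. Both workers are examining what survived a wait.

**Exercise**

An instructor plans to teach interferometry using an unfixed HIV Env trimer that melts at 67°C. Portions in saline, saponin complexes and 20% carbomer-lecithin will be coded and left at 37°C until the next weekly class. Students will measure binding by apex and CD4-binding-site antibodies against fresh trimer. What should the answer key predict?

**Solution**

These samples also spend days warm and unprotected, so less of the original will remain. The week corresponds to the culture period, and the antibodies to the column. Students could mistake a lost signal for faulty technique.

How much is lost must be known rather than deduced, and the mechanism for Env is unexplained. Expect about 90% retention in saline and half in saponin. In carbomer-lecithin, expect background with both antibodies, because these signals can disappear together within three days despite the high melting temperature. To give students a measurable decline, pilot that mixture at 0, 2, 6, 12, 24, 48 and 72 hours, and start the class samples accordingly.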